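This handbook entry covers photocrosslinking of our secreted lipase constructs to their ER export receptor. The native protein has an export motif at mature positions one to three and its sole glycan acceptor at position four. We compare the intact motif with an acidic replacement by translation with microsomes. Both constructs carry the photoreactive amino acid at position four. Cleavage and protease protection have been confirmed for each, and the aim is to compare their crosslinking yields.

1. Confirm the probe position on the construct maps. When an acceptor asparagine closely follows the cleavage site, intervening acidic residues can block glycosylation without affecting cleavage. Such a mutant runs one glycan below wild type, which is modified despite its working motif. Findings vary between mutants and labs, so check constructs that retain the asparagine using glutamine standards and Endo H. Here the probe replaces that asparagine in both proteins. They are equally glycan-free, so proceed with the routine comparison.

2. Translate the pair with one batch of microsomes, because receptor content can differ between preparations.

3. Irradiate half of each reaction and keep half dark, so that light-dependent adducts can be recognized.

4. Save an input sample, then immunoprecipitate the receptor to establish which adduct contains it.

5. Divide each adduct signal by the cleaved, full-length protein in its input, since translation and import yields vary.

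6. Repeat independently and compare the ratios. A consistently lower value for the mutant supports a role for the motif in receptor contact, because glycosylation cannot differ within this pair.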